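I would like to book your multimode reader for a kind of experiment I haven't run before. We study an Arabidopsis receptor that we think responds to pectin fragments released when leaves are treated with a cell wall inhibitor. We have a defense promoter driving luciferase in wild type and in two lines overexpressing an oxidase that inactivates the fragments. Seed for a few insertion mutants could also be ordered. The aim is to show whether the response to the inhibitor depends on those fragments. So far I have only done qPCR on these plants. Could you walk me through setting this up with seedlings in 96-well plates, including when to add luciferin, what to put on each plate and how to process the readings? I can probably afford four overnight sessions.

I'd compare inhibitor responses in wild type and both oxidase lines, using added pectin fragments to check that the oxidase works.

- Grow one sterile seedling per well in white plates, in 150 µL half-strength MS with 0.5% sucrose, for five to seven days.
- Replace the medium with fresh medium containing 0.5 mM D-luciferin the day before treatment, so accumulated luciferase activity and handling responses subside.
- Give each genotype vehicle, inhibitor at your qPCR dose, oligogalacturonides at 50 to 100 µg/mL, or 100 nM flg22. Eight seedlings each fills the plate, so scatter the groups.
- Use a clear seal and read at 22°C without filters, for one second per well every ten minutes. Allow five minutes in darkness, record an hour's baseline, then treat and follow for 16 hours.
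- Divide each trace by its baseline, integrate over a fixed window, and test the genotype by treatment interaction on log values, blocking by session.

Use one session to settle dose and timing, then three as replicates, starting at the same hour. If induction is late, treat before loading.

Weaker inhibitor and fragment responses in both lines, with flg22 intact, support dependence. An unchanged inhibitor response is inconclusive, especially if added fragments still work. Order receptor mutants now and test them by qPCR, avoiding reporter crosses.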